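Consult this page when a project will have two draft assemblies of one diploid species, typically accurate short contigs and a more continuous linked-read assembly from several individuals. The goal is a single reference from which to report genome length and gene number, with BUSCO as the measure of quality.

Most people would scaffold the clean contigs with the longer draft and trust the product. A highly redundant guide can, however, leave most BUSCO genes falsely duplicated. This is established for SSPACE-LongRead with pooled megabubbles in one weevil, so measure the effect in other systems.

1. Use one pseudohap2 file from one individual as the reference. It is as complete by BUSCO as that individual's megabubbles export, with far less duplication.
2. Check for duplicated BUSCOs, half-depth regions and length above a single-individual k-mer estimate, because allelic copies can persist. If they do, apply Purge Haplotigs and recheck.
3. Whenever you scaffold, compare duplication and length across inputs and output, excluding scaffolds below 250 bp. Require both low duplication and a fitting length, since the score can fall while excess sequence remains.
4. If the output fails, map reads to an assembly with each suspect gene represented once, so that reads from real copies pile up together. Keep duplicates at about double single-copy depth. At equal depth, revert to the checked pseudo-haplotype.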